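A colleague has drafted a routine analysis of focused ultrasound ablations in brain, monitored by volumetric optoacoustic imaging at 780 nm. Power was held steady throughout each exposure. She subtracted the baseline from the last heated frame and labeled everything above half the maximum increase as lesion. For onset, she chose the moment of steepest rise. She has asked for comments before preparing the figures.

Both choices assume that coagulation boosts the signal. In brain at this wavelength it can reverse the rise, probably by scattering light away from the focus. Her mask could then select warm surviving tissue and omit the dead center, while the steepest rise may simply reflect early heating.

She should return to the full recordings and find where the signal turns down with the ultrasound still on. After expressing voxels as fractional change from their baseline medians and removing those that only fall, she should average them in nested ellipsoidal shells, 0.25–0.5 mm thick and shaped like the focus. The central shell's turning point gives the likely onset.

Next she should fit A(1 − exp(−t/τ)) over the heating period alone. A clear rise that breaks off, with R² under 0.95, indicates damage. The outermost damaged shell's two radii give a volume range through (4/3)πhr³, where h is axial over lateral focal width.

Labs have had mixed results with this, so she should test the cutoff against histology and check that untreated regions remain flat.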